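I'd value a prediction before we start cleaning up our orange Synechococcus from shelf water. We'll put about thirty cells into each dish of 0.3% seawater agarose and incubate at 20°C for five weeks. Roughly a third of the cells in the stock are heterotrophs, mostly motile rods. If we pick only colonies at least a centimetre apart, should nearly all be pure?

Your spacing rule records where the visible cells settled, but says little about where invisible ones can go. Over several weeks, a watery gel is probably an open route for anything that swims. I'd expect many of those orange colonies to carry rods, so you could bank mixed cultures as pure. Diluting much harder may just cost you growth, since solitary Synechococcus often depend on heterotrophs.

Give them that assistance from the other side of a filter. First passage the stock during exponential growth, aiming for under 10% heterotrophs. Prepare your agarose with Pro99, 1 mM fresh sulfite and 6 mM bicarbonate, and at 35°C stir in a live helper such as Henriciella to 100,000 cells per mL. When it sets, add a 0.2 µm filter and promptly spot 10 µL drops, going down to about one cyanobacterium each. Dry them completely, for 30–60 minutes, so the rods have no liquid to swim in.

If your strain grows this way, usually over half the colonies will be clean, though the gain over pour plates hasn't been measured. Check that counts match the input before claiming clones, and verify each pick with marine broth and SYBR staining.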